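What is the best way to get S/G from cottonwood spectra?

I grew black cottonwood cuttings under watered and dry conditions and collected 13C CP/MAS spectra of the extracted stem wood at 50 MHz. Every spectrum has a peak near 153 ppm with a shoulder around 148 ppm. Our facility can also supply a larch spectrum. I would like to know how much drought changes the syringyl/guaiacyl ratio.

That peak and shoulder arise from overlapping signals of oxygen-bearing ring carbons. Syringyl (S) carbons 3 and 5 resonate near 153 ppm, while guaiacyl (G) carbons 3 and 4 contribute near 148.5 and 146.5 ppm. Your answer depends on how you apportion that envelope.

Larch looks like a ready-made G template, but softwoods also have a shoulder at 153 ppm, so subtraction probably erases some S. Ratios come out roughly halved and their differences shrink. You could get the direction of a drought effect right while badly understating its size.

Instead, fit pseudo-Voigt peaks at those three positions, plus overlapping neighbors, to one representative cutting. Allow the centers about 0.1 ppm of freedom and adjust widths and shapes modestly. Lock those settings for both treatments and refit every spectrum with amplitudes as the only variables. Use the areas to compute S/G = A(153) / [A(148.5) + A(146.5)].

Such fits usually track HSQC much more closely, though reports from different groups are mixed. Test that on a few watered and dry plants.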